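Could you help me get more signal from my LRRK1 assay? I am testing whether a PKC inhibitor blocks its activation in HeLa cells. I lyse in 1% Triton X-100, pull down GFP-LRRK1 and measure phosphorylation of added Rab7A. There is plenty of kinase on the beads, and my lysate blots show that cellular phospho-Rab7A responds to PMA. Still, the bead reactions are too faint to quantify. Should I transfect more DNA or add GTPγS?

I would change the detergent first. Triton can leave you with well-loaded beads and sluggish LRRK1, and your lysate blots suggest that the enzyme was working before harvest. More DNA would not address that, and GTPγS with magnesium at lysis has no known benefit.

Starve matched dishes overnight and give them vehicle or 160 nM PMA for 30 minutes. Lyse one set as before and another with 0.3% CHAPS replacing Triton. You could also use 1% digitonin. Bind 1 mg of lysate to 10 µL of nanobody beads for two hours in the cold, and remove Triton from your wash recipes.

Assay these alongside recombinant LRRK1 and a kinase-inactive pull-down, normalizing each phospho-to-total Rab7A ratio to its LRRK1 band. CHAPS should bring you closer to the recombinant value, with roughly sevenfold stimulation by PMA. The detergent effect is only lightly documented, so confirm it in HeLa before returning to the inhibitor.

Stay with Triton for your lysate blots. Either milder detergent will roughly halve both Rab7A bands, which could look like inhibition if you compared raw signals between buffers.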